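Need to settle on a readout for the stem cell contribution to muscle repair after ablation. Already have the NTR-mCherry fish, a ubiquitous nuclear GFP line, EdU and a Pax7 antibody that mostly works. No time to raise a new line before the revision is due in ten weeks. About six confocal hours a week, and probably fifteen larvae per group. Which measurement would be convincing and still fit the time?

I'd count EdU-positive nuclei inside muscle fibres at the wound, comparing ablated and control larvae. Myonuclei don't divide, so these show that a proliferating precursor has contributed, and the readout doesn't depend on the mCherry you have just ablated. Counting red fibres can overstate the contribution, because injured fibres can turn transiently red within hours of wounding, probably by taking up mCherry from the dying cells.

After metronidazole and washout, wound one somite, bathe in EdU from about 6 to 48 hours, and fix at 72 hours. Start with 500 µM in 0.5% DMSO. Use far-red EdU detection, DAPI and a myosin antibody in green to place nuclei within fibres. The click reaction can quench GFP and disrupt phalloidin staining, and DAPI saves you a cross to the GFP line.

Compare transgenic fish given drug or vehicle, plus drug-treated non-transgenic siblings to control for toxicity. Count blind, using an uninjured somite in each fish as the growth baseline. At ten minutes each, 45 larvae take under eight hours, so three clutches need about four weeks of confocal time. That leaves two weeks for a pilot and four for analysis and repeats. Fixed samples can wait for your slots.

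Use Pax7 on a separate subset to confirm depletion, and add birefringence for structural recovery, which needs no confocal time. If EdU fails in the pilot, fall back on myonuclear counts plus birefringence. Describe the result as precursor-dependent addition of myonuclei, since proving their exact origin would require lineage tracing.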